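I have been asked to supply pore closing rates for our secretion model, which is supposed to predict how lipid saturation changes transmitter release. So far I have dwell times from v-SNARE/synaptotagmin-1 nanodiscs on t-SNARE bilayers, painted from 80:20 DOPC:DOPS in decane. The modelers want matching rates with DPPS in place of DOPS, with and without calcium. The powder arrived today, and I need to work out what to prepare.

My rates will only mean something if DPPS reaches the membrane. It dissolves poorly in decane, even with warming or chloroform premixing as attempted fixes, so painting could give me rates from a DPPS-depleted bilayer. Falling back on DOPS would erase the chain packing we are modeling.

I will therefore deliver the lipids from water and add decane last. I'll mix 5 µL of 30 mM aqueous lipid with 1 µL of t-SNARE liposomes, place it over the aperture, and vacuum-dry the cup horizontally for 60 minutes. Then I'll mount it promptly, fill trans with buffer, and press on the cup's top to clear the plug. After filling cis, I'll reseal with a brush dipped in plain decane and exchange the cis buffer. Nanodiscs go in once capacitance shows thinning and the baseline is quiet.

My DOPS recordings need repeating this way, or the model will confuse preparation with saturation. I expect 0.5 mM free calcium to stabilize pores in DOPS but not DPPS. That check is indirect, so I'll label the compositions as nominal.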